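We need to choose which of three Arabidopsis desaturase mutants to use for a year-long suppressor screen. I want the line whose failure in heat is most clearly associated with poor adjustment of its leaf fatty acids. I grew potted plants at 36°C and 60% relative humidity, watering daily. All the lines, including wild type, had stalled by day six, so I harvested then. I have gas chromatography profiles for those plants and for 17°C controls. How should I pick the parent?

Hold off on choosing, because these plants may have stalled from dry air. Potted Arabidopsis needs at least 80% relative humidity for prolonged growth above about 32°C. Given that, wild type can make leaves for about a month at 36°C. Under your conditions, a screen might mainly select for water conservation.

1. Fix the humidity first. Confirm at least 80% with a logger at plant height while the chamber is hot. Add a humidifier or vented covers if necessary, and recheck the temperature.

2. Pilot wild type at 36°C at both 60% and at least 80%. The threshold rests on limited experience, and water stress is an inferred explanation.

3. Match the controls for vapor pressure deficit, calculated in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Going to 80% halves your deficit from 2.4 to 1.2 kPa. About 40% matches that at 17°C.

4. Establish fresh seedlings for seven days at 17°C under continuous light at 120–150 µmol m⁻² s⁻¹. Transfer the heat group and keep it humid throughout, counting leaves as it grows.

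5. Harvest living, expanded rosette leaves after 25–30 days. Day six understates acclimation, because the major changes in 18-carbon fatty acids take over a week.

6. Measure fatty acid methyl esters by gas chromatography. Calculate the double bond index as Σ(mol% × number of double bonds)/100.

7. Check that wild type kept growing and that its index fell from roughly 2.4 in the cool to roughly 1.5 in the heat.

Then choose a mutant that grows normally when cool, but shows both poor growth and an abnormal profile in humid heat. Plants are sterile at 36°C, so plan to produce seed in cool conditions. Even 29°C costs about half the yield.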